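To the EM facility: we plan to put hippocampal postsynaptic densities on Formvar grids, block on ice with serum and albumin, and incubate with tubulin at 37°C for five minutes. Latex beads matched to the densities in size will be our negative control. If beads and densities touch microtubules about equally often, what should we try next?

Oversized beads would be most people's first suspect, but yours are matched. We would look at the support, which is blocked cold and then expected to stay inert when warm. Exposed surfaces accumulate material by weak, indiscriminate binding, and this reads as signal. In single-molecule fluorescence, for instance, labelled protein stuck to a tiny well can register as binding to the molecule anchored inside.

Your film could similarly hold microtubules against beads and densities alike, raising both counts and burying a real difference.

Formvar blocked only on ice can stay sticky at 37°C, and prewarming in buffer won't cover it. After the cold blocks, give 15 minutes at 37°C in 10% goat serum with protease inhibitors at 1:100, rinse, and add tubulin. Check that sample-free grids so treated are almost empty while unblocked ones show microtubules, then repeat your comparison.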